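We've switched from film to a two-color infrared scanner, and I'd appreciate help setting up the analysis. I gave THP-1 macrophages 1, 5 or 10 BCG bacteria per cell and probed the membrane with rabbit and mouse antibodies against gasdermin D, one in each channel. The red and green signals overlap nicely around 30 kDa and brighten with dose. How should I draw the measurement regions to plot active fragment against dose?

Before drawing regions, rerun the samples on one gel with THP-1 macrophages given LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). Your overlapping signal may contain two gasdermin D fragments, both recognized by both antibodies, with only the upper expected to match the pore-forming form. If they are equally bright, one shared region doubles the reading. Run until bands 1–2 kDa apart separate, scan below saturation, and enclose only the band that co-migrates with the nigericin fragment. Plot its ratio to actin, and report any other band as unassigned.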